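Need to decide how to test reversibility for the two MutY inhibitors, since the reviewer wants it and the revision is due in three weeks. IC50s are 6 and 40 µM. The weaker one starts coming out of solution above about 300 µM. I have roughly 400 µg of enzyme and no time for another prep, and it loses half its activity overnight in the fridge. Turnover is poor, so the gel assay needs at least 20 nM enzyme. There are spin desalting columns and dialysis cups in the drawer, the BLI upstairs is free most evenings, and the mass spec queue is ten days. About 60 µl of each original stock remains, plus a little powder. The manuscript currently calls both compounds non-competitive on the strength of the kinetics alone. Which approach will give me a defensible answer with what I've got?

Use jump dilution, which takes a day and only about 1 µg of enzyme per sample.

Preincubate 2 µM MutY in 10 µl for 30 minutes with 60 µM of the stronger compound or 200 µM of the weaker. The usual tenfold IC50 would precipitate the latter, and fivefold is enough. Dilute 100-fold into substrate, giving 20 nM enzyme. Assuming Hill slopes near one, reversible inhibitors should go from roughly 10% and 17% activity to 90% and 95%.

Run triplicates alongside matched DMSO, compound held at the high concentration throughout, and compound added only at the diluted concentration. Take several early time points, because MutY releases product slowly and a late endpoint can hide inhibition. Prompt recovery means reversible, while a lag suggests slow dissociation.

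If activity stays low, use the spin columns and reassay, with a DMSO control. Book intact mass spec now so you can look for an adduct if needed. Skip dialysis, given your enzyme's instability, and BLI, which struggles with small, weak binders.

Use the original stocks for continuity, and confirm once with fresh powder. Irreversible inactivation can also look non-competitive, so keep that wording only if activity returns.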